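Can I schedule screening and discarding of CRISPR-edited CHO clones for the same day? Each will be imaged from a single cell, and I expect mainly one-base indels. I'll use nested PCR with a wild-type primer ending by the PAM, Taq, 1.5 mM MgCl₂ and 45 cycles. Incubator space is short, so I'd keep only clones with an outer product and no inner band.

Best answer: Most people would ask about wells founded by two cells, but your imaging covers that. The riskier assumption is that a hindered process never happens, when repeated rounds can turn rare events into large effects. Bacteria carrying a repressed but hyperactive transposase, an enzyme that relocates DNA, can dwindle away over successive passages, probably because the repression leaks.

For you, the leak would be Taq extending a mismatched primer, and the passages are PCR cycles. I'd suspect that some complete knockouts will give bands and go in the bin.

Book a calibration run before any discard day. Put wild type and verified one-base mutants through both an annealing gradient and a fine MgCl₂ series from 0.75 to 1.5 mM. Higher temperature alone can work at 16–30 cycles, though labs get different outcomes. In mouse assays, about 0.8–1.0 mM can suppress indels for 45 cycles yet detect roughly 1% wild type, so look there, and check it in your cells. Once mutants stay blank and wild type amplifies in three repeats, you can screen and discard on one day, then sequence the clones you keep.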